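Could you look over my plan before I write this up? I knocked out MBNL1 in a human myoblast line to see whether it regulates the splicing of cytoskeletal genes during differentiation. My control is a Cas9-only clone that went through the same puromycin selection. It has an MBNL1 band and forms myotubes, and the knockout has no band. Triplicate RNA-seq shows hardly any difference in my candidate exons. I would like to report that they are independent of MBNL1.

The usual approach treats the matched clone as normal, but a selected clone can make far less protein than its parent while still showing a band and differentiating. You may have compared little MBNL1 with none, which reveals only the most sensitive exons. Replicates would all share that bias.

Start by differentiating parental cells, several control clones and the knockout together. Quantify MBNL1 on one blot against a dilution series of parental lysate, with loading and differentiation markers. This matters most, because it tells you what dose you tested.

Choose controls near the parental level, and measure splicing in the parent too. Calculate spliced/(spliced + unspliced) for introns, or the corresponding inclusion fraction for exons. Confirm several established targets by RT-PCR, since one responder may simply be unusually sensitive. Then restore MBNL1 in graded doses up to the parental level, and deplete it acutely in parental cells in case the clones have adapted.

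Meanwhile, write that splicing did not differ detectably between these clones and that regulation at normal MBNL1 levels remains possible.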